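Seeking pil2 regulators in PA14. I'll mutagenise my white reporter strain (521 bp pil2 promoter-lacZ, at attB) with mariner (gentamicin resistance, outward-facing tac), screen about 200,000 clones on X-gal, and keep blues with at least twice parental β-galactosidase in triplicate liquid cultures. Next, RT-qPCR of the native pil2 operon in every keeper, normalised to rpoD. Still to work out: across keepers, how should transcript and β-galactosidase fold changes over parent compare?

Let's draw the two loci: the promoter-lacZ fusion at attB, and the native pil2 operon elsewhere. An insertion that disrupts a repressor or overexpresses an activator can act on both. But an insertion just ahead of lacZ, with tac pointing towards it, drives only the reporter. That clone will be blue and will pass our twofold cutoff in every replicate.

How often would we get one? Mariner inserts at TA sites, and PA14 has roughly 100,000, so 200,000 clones sample each site in each orientation about once. Our 521 bp fragment and nearby sequence might offer ten to twenty sites. We should therefore expect, very roughly, ten or so direct reporter activations. That is tiny as a share of the library, but we are selecting precisely for them. A single repressor gene might yield a few dozen hits, and the window upstream of an activator only a handful. Reporter insertions could thus be a substantial share of our keepers, even most of them if regulators are few.

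We should also allow for the different scales of the assays. β-galactosidase is stable and accumulates, whereas mRNA is a snapshot, and a nearly silent parent gives both ratios an uncertain denominator. With cultures harvested at matched density, that should mainly alter the size of a real response without erasing it.

So we should expect two groups, with poor overall correlation. Real regulatory mutants should raise both β-galactosidase and native transcript, though not by equal factors. Reporter insertions should show high β-galactosidase, possibly among the highest, with native transcript near onefold. We can identify those first by PCR between the transposon and lacZ, and place our qPCR amplicon in native coding sequence absent from the fusion. Then we map the remaining insertions and pursue those that raise both readouts.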